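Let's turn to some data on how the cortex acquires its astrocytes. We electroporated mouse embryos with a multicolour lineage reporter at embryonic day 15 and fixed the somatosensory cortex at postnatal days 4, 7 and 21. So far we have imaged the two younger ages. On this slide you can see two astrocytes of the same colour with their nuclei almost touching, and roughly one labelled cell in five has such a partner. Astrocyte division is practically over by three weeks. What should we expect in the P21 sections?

You should expect roughly one in five again. Many of you will have said almost none, because each pair comes from a division. But the number of pairs in a fixed section also depends on how long they last. Early sisters move apart, while later sisters move less, and some seem to stay side by side. Formation and separation slow together, so the curve stays about flat. Scale your prediction to proliferation and you will be severalfold too low.

Here is how to measure the two processes separately. First, identify sisters as cells sharing a colour combination with a frequency below 2% and lying within 600 µm. Adjust that distance to the spread of your rarest labels.

Second, call two sisters a doublet if their distance in three dimensions is below your mean nuclear diameter, about 6 µm. For each mouse, calculate 100 × cells in doublets / labelled astrocytes scored. You need P21 here, because it reveals what persists.

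Third, give EdU either 24 or 48 hours before fixation at both P4 and P7, and measure the gaps between EdU-positive sisters. The two delays show you movement, and the two ages show you slowing. Expect wider gaps after 48 hours, but much narrower ones at P7, averaging under one territory diameter.

Fourth, stain for Ki67. Even in the first week some doublets will be negative, though that alone cannot date their division.

Fifth, compare depths. If doublets were all newborn, they would lie where the EdU-positive pairs do. Expect doublets throughout the cortex and EdU-positive pairs mostly in the upper layers.

The evidence for this flat curve is limited, and stalling is inferred from fixed tissue, so check your own animals using one threshold throughout. Then report division from EdU or Ki67, and use doublets to describe where cells sit.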